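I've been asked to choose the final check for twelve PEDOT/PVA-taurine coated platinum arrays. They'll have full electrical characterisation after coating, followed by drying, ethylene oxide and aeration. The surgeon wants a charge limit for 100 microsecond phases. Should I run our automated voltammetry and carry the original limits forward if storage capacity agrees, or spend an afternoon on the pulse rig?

The first option has one property vouch for another across a processing step. That only works if processing moves both together. Otherwise the easy measurement stays reassuring while the important one slips.

Storage capacity would be my stand-in, and with this coating it can initially survive drying and sterilisation while the injection limit falls. The reason isn't known, but I'd risk handing the surgeon an inflated number marked as verified.

So I'll book the pulse rig. After fully rehydrating the sterilised arrays, I'll step up balanced biphasic pulses until cathodic polarisation, with access voltage subtracted, hits −0.6 V against Ag/AgCl. Current times 100 microseconds over geometric area gives the limit. I expect it to be lower than before, and that's the pre-implant baseline I'll report, flagged for rechecking in tissue.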